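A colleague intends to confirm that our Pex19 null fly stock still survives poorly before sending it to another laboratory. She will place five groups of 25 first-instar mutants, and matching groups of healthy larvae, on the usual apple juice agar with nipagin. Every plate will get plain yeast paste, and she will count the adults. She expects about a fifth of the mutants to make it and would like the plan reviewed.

The plan is sound. Nipagin becomes a problem when these mutants are fed synthetic C12:0 or C14:0 triacylglycerols, because it conceals the survival gain from those fats. Such tests belong on agar made without it.

Her larvae, however, will eat only plain yeast, so there is no supplement benefit to conceal. Dropping the antifungal does not by itself help the mutants survive, and special plates would give her the same answer. She should use the usual agar and compare the two genotypes as planned, counting each plate as one replicate.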